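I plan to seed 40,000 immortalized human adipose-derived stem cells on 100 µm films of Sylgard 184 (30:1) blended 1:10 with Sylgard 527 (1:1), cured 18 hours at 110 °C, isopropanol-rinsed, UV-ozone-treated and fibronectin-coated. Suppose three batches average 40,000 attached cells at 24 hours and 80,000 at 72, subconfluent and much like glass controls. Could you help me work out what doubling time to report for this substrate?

Sylgard 184 and 527 cure into a soft silicone network that cells attach to poorly on its own. UV-ozone makes the surface more wettable, and fibronectin supplies the integrin-binding sites. After seeding, cells usually spend some hours attaching and spreading before settling into growth. Doubling time is therefore best calculated between two counts of attached cells taken after that period and before crowding slows them.

Your 24- and 72-hour counts meet those conditions. Finding 40,000 cells at 24 hours could reflect complete attachment with little division, or some loss offset by early division. That ambiguity does not affect the calculation, because you start from the measured 24-hour count. Starting from seeding would give 72 hours and wrongly fold the settling period into the growth rate.

Soft silicone blends contain uncrosslinked material, which might make you wonder whether the film is holding growth back. If that effect were substantial here, the counts should fall behind those on glass, and they do not.

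The calculation is doubling time = elapsed time × ln 2 / ln(final count / initial count). Here that is 48 hours × ln 2 / ln(80,000 / 40,000), which gives 48 hours, or a net growth rate of about 0.35 per day. This is a reasonable value for immortalized adipose-derived cells. It describes the population, including any death or nondividing cells, so individual cell cycles may be shorter.

Calculate the value separately for each of the three batches to obtain a mean and standard deviation, and do the same for glass. You can then report a population doubling time of approximately 48 hours, measured between 24 and 72 hours after seeding in subconfluent cultures, and similar to that on glass.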